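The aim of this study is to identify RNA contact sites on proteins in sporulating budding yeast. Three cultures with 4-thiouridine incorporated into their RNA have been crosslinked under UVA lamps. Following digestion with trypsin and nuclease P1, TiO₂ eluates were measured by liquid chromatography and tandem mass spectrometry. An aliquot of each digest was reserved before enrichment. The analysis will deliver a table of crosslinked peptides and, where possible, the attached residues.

A table built on one phosphate per nucleotide could lack its biggest category of crosslinks while passing every routine quality check. Despite P1's 5′-monophosphate products, a mononucleotide diphosphate can lead the distribution, and intact dinucleotide entries cannot capture it.

**Core masses.** Every crosslink search will contain the diphosphate, 4-thio-UMP − H₂S + HPO₃ (C9H12N2O11P2, +385.9916 Da), together with the monophosphate (C9H11N2O8P, +306.0253 Da).

**Exploratory pass.** We will initially add C, U, A and G extensions of the monophosphate, at +611.0666, +612.0506, +635.0778 and +651.0727 Da respectively. Variants gaining HPO₃ (+79.9663 Da) or keeping H₂S (+33.9877 Da) will also be examined. To limit false assignments, only well-supported additions will be retained.

**Fragmentation.** Adducts will be modelled as cleavable. We will evaluate remnant sets drawn from the complete adduct, its phosphate-loss products, the base (+94.0167 Da) and complete loss, selecting the set that maximises spectrum matches at a 1% false discovery rate.

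**Peptide settings.** All residues will be eligible for attachment. Three missed cleavages will be permitted, because crosslinked peptides are usually incompletely cut, particularly when linked at lysine or arginine.

**Phosphate position.** Protein phosphorylation will be excluded from the crosslink search. Since precursor mass cannot separate a diphosphate adduct from a monophosphate on a phosphopeptide, assignments will require several fragments demonstrating that any serine, threonine or tyrosine is unphosphorylated.

**Enzymatic control.** Reserved aliquots will receive lambda phosphatase, which has little activity on nucleotides. A separate count of conventional phosphopeptides will verify protein dephosphorylation. Continued dominance of the diphosphate is expected and will place the additional phosphate on the nucleotide for the class, without validating individual sites. Loss of both classes will raise suspicion of phosphopeptides.

**Reporting.** Adduct frequencies will be given for each culture, because the diphosphate's predominance has little independent confirmation and its formation from dinucleotides remains a hypothesis. Any change in crosslinking, nuclease, enrichment or phosphatase will prompt a fresh review of the masses.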